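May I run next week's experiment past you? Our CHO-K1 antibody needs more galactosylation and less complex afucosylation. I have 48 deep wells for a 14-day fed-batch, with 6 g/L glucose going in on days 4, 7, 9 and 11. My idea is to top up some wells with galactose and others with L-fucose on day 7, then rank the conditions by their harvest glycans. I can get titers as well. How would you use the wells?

Each harvest profile comes from a sugar and the way it was fed, so a flat profile doesn't condemn the sugar. Galactose and fucose can barely register as top-ups over full glucose, yet shift glycans when they stand in for a large share of it. Expect roughly a quarter's change relative to control at high replacement. Not every lab sees the same contrast, so use your wells to check it in this clone.

I would run eleven conditions in quadruplicate. Three are glucose alone and your two top-ups. Six more replace glucose by mass on all four feed days, keeping total sugar at 6 g/L per feed.

For galactose, give 5, 2.5 or 1.25 g/L, with 1, 3.5 or 4.75 g/L glucose respectively. For fucose, give 4, 2 or 1 g/L, with 2, 4 or 5 g/L glucose. These are twofold steps down from about 83.3% and 66.6%.

The last two conditions get 5 g/L galactose or 4 g/L fucose at every feed with all 6 g/L of glucose. We don't know whether replacement helps through the sugar ratio or through larger, earlier and more frequent doses, and these wells will show whether glucose needs to fall.

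During the run, check residual glucose, osmolality and viability. If a condition exhausts its glucose, look to the next fraction down.

Before ranking, remove high-mannose glycans from the afucosylated total, since fucose lowers them too, and then normalize to glucose alone. Put titer beside every result. Expect the top fucose level to cost product, and the middle one to preserve it with about half the shift.

For each sugar, choose your top-up if it works, or else the lowest replacement that gives a useful shift at acceptable titer. Take that choice into bioreactors for confirmation, and shelve a sugar for this process only if none of its conditions works.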